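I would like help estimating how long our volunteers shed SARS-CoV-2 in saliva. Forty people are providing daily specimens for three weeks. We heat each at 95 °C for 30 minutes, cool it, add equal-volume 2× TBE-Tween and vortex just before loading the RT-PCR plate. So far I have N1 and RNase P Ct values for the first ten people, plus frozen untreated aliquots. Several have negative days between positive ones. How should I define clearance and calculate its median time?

The usual first move is to define clearance as two consecutive negatives with normal RNase P and fit a survival curve. Your negatives need checking first. Vortexing just before loading resuspends particulates that can delay Ct values past the cutoff, making shedding appear to end early.

1. Confirm the effect locally, because findings differ between labs. Spike a few dozen individual negative salivas with inactivated virus before heating, and compare detection when mixed and settled.
2. If settling helps, rerun your frozen aliquots and treat new specimens identically. Mix in the buffer, stand the tubes upright for at least five minutes, and transfer 5 µL of supernatant into 15 µL of master mix. Never remix between wells.
3. Test a separately spiked aliquot of each negative that would define clearance. Some settled samples still lose viral signal while RNase P amplifies normally. If the spike fails, extract RNA and retest, treating that day as missing until then.
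4. Date clearance to the first of two consecutive verified negatives, and estimate the Kaplan–Meier median from symptom onset, censoring anyone who has not cleared by their last specimen.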